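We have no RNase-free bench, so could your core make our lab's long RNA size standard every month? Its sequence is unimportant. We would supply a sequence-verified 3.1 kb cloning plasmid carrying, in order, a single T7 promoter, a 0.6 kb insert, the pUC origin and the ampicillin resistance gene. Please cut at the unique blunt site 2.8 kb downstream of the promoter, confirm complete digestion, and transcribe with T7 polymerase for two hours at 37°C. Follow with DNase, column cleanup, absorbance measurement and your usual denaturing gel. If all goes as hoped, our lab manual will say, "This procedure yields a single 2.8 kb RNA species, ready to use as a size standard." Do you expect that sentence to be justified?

The sentence requires that essentially every transcript start at the promoter, reach the cut end and remain intact.

A single promoter defines the start. Confirmed complete digestion removes circular templates that would give overlong RNA, and a blunt end avoids the spurious initiation associated with 3′ overhangs. DNase removes the template, while preparation in the core avoids handling at the requesting lab's bench during synthesis. These steps support an expected run-off length of 2.8 kb.

The polymerase must still cross everything in between. Only 0.6 kb is insert, so about 2.2 kb is vector. Given the stated order, and only 0.3 kb left untranscribed, this includes the pUC origin and most or all of the resistance gene. The sequence may be unimportant to the user, but it matters to T7 polymerase, which can release its transcript at a stable hairpin followed by a run of uridines.

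The pUC origin contains just such an element, the terminator of the small replication regulator RNA I. Its effect depends on orientation, which is not stated, but in the usual pUC arrangement, travelling from the insert through the origin towards the resistance gene reads it in the terminating direction. Some polymerases would then be expected to stop there while the rest continue, giving the 2.8 kb RNA together with shorter material, plausibly around 1 to 1.5 kb depending on spacing. The proportion cannot be predicted from the description.

Nothing downstream would remove that product. A cleanup column retains both long RNAs, and absorbance counts them together. The denaturing gel would reveal an extra band but leave it in the preparation. Sequence verification offers no protection either, since the terminator is part of the correct plasmid. For a standard described as a single species, even a modest second band matters.

Because any sequence will serve, changing the template once is simpler than gel-purifying every month. The sentence is therefore not expected to be justified for this plasmid. The plan should be to use a 2.8 kb insert free of recognisable T7 termination signals, cut bluntly at its end so that no backbone is transcribed, and adopt the wording once the usual denaturing gel shows one band of that size.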